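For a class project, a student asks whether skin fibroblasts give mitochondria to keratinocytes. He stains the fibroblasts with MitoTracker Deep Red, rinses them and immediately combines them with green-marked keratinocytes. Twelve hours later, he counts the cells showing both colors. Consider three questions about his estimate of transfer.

**1. What would a quick count get wrong?** It could overstate transfer, because rinsed fibroblasts still leak dye that stains the keratinocytes' own mitochondria.

**2. What should he change?** He should stain the previous day, wash extensively, keep the attached fibroblasts in dye-free medium for about 24 hours, and wash again at harvest.

**3. How can he tell whether that suffices?** The interval is not widely validated, so he should culture keratinocytes below rested donors in 0.4 µm inserts for twelve hours. They should be no brighter than with unstained donors.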